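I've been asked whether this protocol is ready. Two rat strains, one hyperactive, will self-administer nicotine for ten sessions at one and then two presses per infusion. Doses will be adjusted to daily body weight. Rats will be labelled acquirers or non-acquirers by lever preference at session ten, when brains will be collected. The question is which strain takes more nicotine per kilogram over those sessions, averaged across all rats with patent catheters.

Unequal body size would be most people's objection, but daily dose adjustment deals with it.

I pause instead at a pass-or-fail label awarded on a fixed day, since anything slow gets recorded as a failure. Toxoplasma parasites that survive a drug but grow sluggishly are counted as dead if their plaques are scored after only a week. Likewise, rats that take plenty of nicotine without preferring a lever may discriminate once ratios rise, and excluding them understates acquisition.

Some of our labels may well be wrong in that way. But the error must pass through the label to do harm, and our average includes each rat whatever it is called. Nothing it might learn later changes what it consumed in ten sessions. I'll approve the protocol as written, collect brains on schedule, and compare intake across all patent animals.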